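What you find in a compartment depends on what leaves it as well as what enters. Take uridine uptake, measured by mass spectrometry. Block the cells' background transporters more thoroughly, and the control reading can go up. Possibly those transporters were also the way out, so that uridine, including the cells' own, is now trapped.

Or send a tagged protein into plant peroxisomes, which are small organelles. Its RNA cargo arrives efficiently, yet the protein is barely detectable there, possibly because the tag hastens its destruction or export. In one case entry looks too high and in the other too low, and in both the suspect is removal.

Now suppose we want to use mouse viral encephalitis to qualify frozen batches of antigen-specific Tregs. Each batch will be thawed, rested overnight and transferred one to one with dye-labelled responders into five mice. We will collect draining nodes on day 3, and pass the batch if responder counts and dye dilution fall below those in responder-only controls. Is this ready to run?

We have one look at one compartment with an open exit. If the treatment changes the outflow, we will book that as a change in production. The node is our cell or organelle, division supplies it, and emigration drains it.

Which way will we err? The analogies cannot tell us, but antigen-specific Tregs happen to resemble the uridine case: they appear to detain divided responders while also curbing division. A good batch can therefore give more responders and greater dilution on day 3, and we would throw it away.

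So revise the plan. Unlike a degraded protein, departed cells can still be counted. Collect draining node, spleen and brain on days 3, 4 and 5, using three to five mice per group each day. Record absolute responder numbers, dye profiles and apoptosis. Pass a batch when the series shows reduced dilution and lower counts across sites without extra death, even if its draining nodes are fuller on day 3, and again on day 5 as control nodes empty.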